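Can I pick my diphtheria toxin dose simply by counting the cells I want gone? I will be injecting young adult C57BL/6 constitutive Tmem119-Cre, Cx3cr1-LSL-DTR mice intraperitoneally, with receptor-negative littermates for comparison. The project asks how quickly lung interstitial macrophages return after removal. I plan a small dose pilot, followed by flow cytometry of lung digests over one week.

Yes, and expect 50 ng to be enough.

Choosing a dose by target loss misleads people who use this cross to study microglia. The 500 ng that reduces those cells also takes out lung interstitial macrophages and some lung monocytes, so an outcome may be credited to the wrong population. They need early lung counts and should try a low-dose comparison, although it is not a validated control.

Your target is the sensitive population itself, and your readout is its return. A single 50 ng injection depletes it within a day and spares microglia. Alveolar, peritoneal, splenic and gut macrophages are also intact at 24 hours.

In your pilot, count CD11b-positive, CD64-positive interstitial macrophages at 24 hours, excluding CD11c-high alveolar macrophages and tallying CD64-negative monocytes separately. Compare absolute numbers with those of toxin-treated littermates. Numbers recover by day 7, so place several collections within the week, such as days 1, 3, 5 and 7. Once the pilot confirms depletion, run the time course at 50 ng.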